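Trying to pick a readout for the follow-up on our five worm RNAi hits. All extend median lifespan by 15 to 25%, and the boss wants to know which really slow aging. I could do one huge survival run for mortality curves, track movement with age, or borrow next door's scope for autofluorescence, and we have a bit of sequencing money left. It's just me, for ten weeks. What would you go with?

I'd track movement with age, scoring survival on the same plates. It shows whether the worms stay functional longer or just spend longer frail, and one person can repeat it within ten weeks. No single readout proves slower aging, but slower decline plus longer life makes a good case.

- Use the first week to sequence-check the clones and pilot the recording. Then run three independent cohorts, starting in weeks two, four and six, which leaves a little time for analysis.
- Set up about 100 worms per clone and empty vector control, over four coded plates at 20°C. Keep RNAi timing and FUdR use as in your screen, and include daf-2 RNAi as a positive control.
- Film 20 to 30 worms per condition on adult days 1, 4, 8, 12 and 16, continuing while enough survive. Record 30 seconds after a standard plate tap and extract speed with wrMTrck or Tierpsy. Unstimulated worms on food can look slow simply because they are dwelling.
- Count living but immobile worms as zero, or the oldest groups will look misleadingly fit. Score deaths every other day.
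- Test the treatment by age interaction, accounting for plate and cohort. Your best hits will start near control speed and decline more slowly. Also plot against fraction of lifespan to see whether the frail period has grown disproportionately.

If a clone impairs movement in young adults, use pharyngeal pumping for that one. Survival runs are better only if your boss specifically means mortality slope, and then I'd limit them to two hits with several hundred worms each, repeated in independent cohorts. One huge run wouldn't settle it, because the same survival gain may fit as a shallower slope in one cohort and lower baseline mortality in the next. I'd skip autofluorescence, since the blue signal largely reports dying worms, although red is a reasonable supporting measure.

Save the sequencing money for the best two hits. Freeze young and day 8 worms from parallel plates in each cohort, free of progeny, so you can later test whether age-related expression changes are delayed without growing everything again.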